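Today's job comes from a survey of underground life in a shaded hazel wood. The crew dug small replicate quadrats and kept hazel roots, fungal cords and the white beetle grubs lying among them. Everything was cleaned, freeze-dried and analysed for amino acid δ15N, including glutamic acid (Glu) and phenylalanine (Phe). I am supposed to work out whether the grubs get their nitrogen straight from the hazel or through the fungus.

A question about fungal nitrogen makes me pause over who is receiving it. When the recipient is a mycoheterotrophic plant, its own metabolism appears to enrich Phe, hiding the Glu rise inherited from the fungus. A trophic position near 1 then says little, and each amino acid needs its own comparison with local references. Grubs are animals, though, and neither candidate food is such a plant. Phe should pass along this chain almost unchanged, so I will proceed normally.

For roots, cords and grubs, I will compute TP = (Glu − Phe + 8.4)/7.6 + 1 and compare the results within quadrats. If the roots are near 1, grubs eating them should be near 2. The cords ought to be around 2–3, which would put grubs eating them at 3 or more. Intermediate values would suggest a mixed diet.

I will attach the measurement uncertainty and the spread between quadrats. I will also mention that eating other soil animals can raise TP, so a high value deserves a look at gut contents.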